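# Check lymphatic capillaries even when your Cre driver spares them

When you delete a gene in lymphatic vessels and ask which segment needs it, junction defects can appear outside the targeted segments. In juvenile mouse ear skin, Pdgfb-CreERT2 targets collecting lymphatics and blood vessels but normally spares lymphatic capillaries. Yet two weeks after Efnb2 deletion at three weeks of age, collector junctions are disrupted and capillary button junctions also look disorganized, without any added challenge. Expecting defects only where Cre is active would lead you to use abnormal capillaries as a baseline, or to read capillary defects after pan-lymphatic deletion as proof of a cell-autonomous role.

The capillary defect is probably secondary to collector damage. One possible explanation is that damaged collectors impair lymph flow from the capillaries. An alternative is that the abnormal vessels have lost Efnb2 themselves, for example through undetected recombination. Efnb2 loss in blood vessels could also contribute, although their junctions and basal permeability stay normal.

Map recombination with a reporter such as R26-mTmG in your tissue at your induction age. Stain reporter-carrying mutants and induced Cre-positive control littermates for VE-cadherin and LYVE1, then score matching capillaries blind to genotype. Identify capillaries by their blind ends as well as by staining, because mutant collectors gain the capillary marker LYVE1.

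Abnormal reporter-negative capillaries point to an indirect effect without identifying its source, although a silent reporter does not prove that the target gene is intact. Defects confined to reporter-positive cells point to local deletion. Normal capillaries beside damaged collectors mean there is no detectable spread in that tissue at that time.

Before calling a capillary defect cell-autonomous, delete the gene with a driver that targets collectors and spares capillaries. If the defect still appears, pan-lymphatic deletion cannot establish a local requirement, although one remains possible.

Intestinal lacteal capillaries also develop junction defects after pan-lymphatic VE-cadherin deletion, probably secondary to mesenteric collector damage. Don't assume that this carries over to every age, organ or kind of collector damage, but treat damaged collectors as a reason to check. Untargeted segments can stay normal: valve-only Efnb2 deletion in neonatal mesentery deforms valves but leaves collector wall junctions intact. Properly controlled pan-lymphatic deletion is also still enough to show that normal capillaries need the gene somewhere in the targeted cells.

Treat spared capillaries as normal only after comparing them with capillaries in control mice, and test a capillary-sparing deletion before claiming that capillaries need the gene themselves.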